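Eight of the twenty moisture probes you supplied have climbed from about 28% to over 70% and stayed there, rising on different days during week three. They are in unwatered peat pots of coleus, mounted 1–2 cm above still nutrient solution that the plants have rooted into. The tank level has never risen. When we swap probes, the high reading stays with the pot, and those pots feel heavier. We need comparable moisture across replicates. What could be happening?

Most likely, the roots in those eight pots are wicking solution up into the peat. Root bundles can carry water across a 1 to 2 cm gap, and each pot would start wetting when its bundle grew thick enough, hence the different dates. Your swaps and the extra weight show that the water is real.

1. Look underneath for wet ropes of roots. Also check for sagging bases or trailing fibres touching the solution, and support or trim those.

2. Raise four wet pots to leave a 4 to 5 cm gap, keeping the root tips submerged. Weigh all eight daily for several days. If only the raised ones dry, the water is coming from below.

3. If so, widen the gap for all twenty, because the other twelve may follow. Spread thick bundles apart and ventilate the gap. Avoid cutting roots, which would affect those replicates.

4. Let the wet pots dry to your target, then maintain every pot with small, measured waterings. Record which eight got wet for your analysis.

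If wicking persists, put about 2 cm of coarse plastic beads beneath the peat in mesh-bottomed pots for the next run. Alternatively, if the peat needn't be dry, give every pot an identical wick from the start, which makes them wetter but much more alike.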